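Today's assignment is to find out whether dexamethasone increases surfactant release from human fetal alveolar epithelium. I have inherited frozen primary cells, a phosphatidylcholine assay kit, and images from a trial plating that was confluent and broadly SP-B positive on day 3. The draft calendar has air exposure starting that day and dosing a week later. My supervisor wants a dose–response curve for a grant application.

The curve will depend on which cells are present when I dose. On the draft calendar, I would start air exposure before most type II cells had appeared. They accumulate after confluence and favor submerged conditions, so a weak response might only mean that I had grown too few. The SP-B images offer no reassurance, because that protein is nearly universal in these cells while they are immature. The calendar has to change first.

1. I will plate 50,000–60,000 cells/cm² on inserts coated with growth factor-reduced Matrigel. Every two to three days throughout, they will get fresh medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Extra time in ordinary medium would not substitute for this.
2. I will characterize the lot before spending any drug, since the timings derive from one group and one supplier. On days 3, 7, 14, and 21, I will stain submerged inserts for HTII-280, HTI-56, and nuclei. I will plot 100 × HTII-280+ cells / total nuclei, and use cells per area to rule out an apparent rise caused by cell loss.
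3. I will hold the experimental inserts under medium until the day that plot flattens, probably day 14. Much longer could lose type II cells again.
4. I will then drain the apical side and allow one to two weeks of maturation, dosing within days 21–28. If the deadline presses, I can use seven days under medium and seven in air.
5. I will compare counts, junctions, and cellular phosphatidylcholine against inserts of the same age that were lifted early or left submerged.
6. I will give vehicle or dexamethasone to inserts sharing one schedule, then assay phosphatidylcholine in apical washes collected over equal intervals. Lipid in a homogenate cannot demonstrate release.

I will also count type II cells at each dose, so that I can tell whether extra lipid accompanies a change in their number.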